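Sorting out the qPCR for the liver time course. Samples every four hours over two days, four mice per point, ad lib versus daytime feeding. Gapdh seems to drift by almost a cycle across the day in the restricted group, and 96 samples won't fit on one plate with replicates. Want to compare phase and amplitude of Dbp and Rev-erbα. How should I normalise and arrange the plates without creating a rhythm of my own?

I'd drop Gapdh, which responds to feeding, and normalise to the geometric mean of two or three references. Screen Rplp0, Tbp, Ppia and Hprt at equal RNA input for time and feeding effects. If all drift together, suspect input or reverse transcription.

Ideally, run one gene per 384-well plate in triplicate. With 96-well plates, use four per gene, each holding one mouse from every time and group in duplicate, plus three shared calibrators, standards and negative controls. Randomise well positions, and balance extraction and reverse transcription batches likewise.

Fit 24-hour cosinor models to efficiency-corrected log2 expression, with group interactions and a plate term, or use CircaCompare. Scale both groups to one common calibrator. Finally, fit the reference mean itself, which should be flat.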